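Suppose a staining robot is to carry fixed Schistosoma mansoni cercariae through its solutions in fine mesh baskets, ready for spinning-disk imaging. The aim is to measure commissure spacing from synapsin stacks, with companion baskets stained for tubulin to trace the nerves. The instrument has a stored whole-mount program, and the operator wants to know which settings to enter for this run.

Check the stored program for a Proteinase K block and disable all of it, including the post-fixation. This treatment impairs cercarial synapsin staining and frequently leaves nerves without tubulin label. The protonephridia go on staining, which makes a failed run look successful.

Process the synapsin baskets as follows.

1. Before loading, fix for 2 hours in artificial pond water containing a final 4% formaldehyde. This replaces the usual 20–25 minutes.
2. Permeabilize with 1% SDS in PBS for 20 minutes.
3. Rinse, block and incubate in the monoclonal against Drosophila synapsin.
4. Wash, then add peroxidase-conjugated secondary at 1:100 for 2 hours at room temperature.
5. Wash for 2 hours.
6. Develop in fluorescein tyramide at 1:50, rinse and mount. Amplification gives better signal-to-noise than an Alexa Fluor secondary.

Expect to see the cephalic neuropil, cords and commissures. These fixation and permeabilization conditions are serviceable, without being proven superior to others.

For the tubulin baskets, fix for the usual time and proceed to staining with no enzyme, SDS or post-fixation.

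The protease probably destroys epitopes, but the accompanying detergent or second fixation remains a possible cause. If the facility wants to retain digestion, divide one fixed batch between the full treatment and a mock missing only the enzyme. Add reference animals prepared by steps 1 and 2, stain all three for synapsin and image them identically.

- If only the digested animals are faint, the enzyme is responsible and should be dropped.
- If the mock is faint too, adopt the complete reference preparation.
- If all are equally good, digestion can stay for that antibody and detection method alone.
- If all are faint, examine the antibody and detection reagents.

This comparison is optional. Save the program without digestion as the default for cercarial nerves.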